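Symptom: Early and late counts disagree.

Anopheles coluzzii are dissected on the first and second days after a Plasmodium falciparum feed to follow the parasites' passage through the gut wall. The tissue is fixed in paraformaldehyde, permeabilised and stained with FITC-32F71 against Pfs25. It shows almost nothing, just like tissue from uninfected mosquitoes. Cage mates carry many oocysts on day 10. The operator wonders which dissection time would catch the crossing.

Every late oocyst comes from an ookinete that crossed the epithelium, so blank early preparations from a well-infected cage indicate failed detection. Suspect the fixative before the timing. Clone 32F71 apparently cannot recognise paraformaldehyde-fixed ookinetes, and fixed oocysts cannot be assumed to stain either. Uninfected controls test only background.

**Check:** Divide known infected bloodmeals and stain them with and without your fixation, alongside uninfected material. Signal confined to the unfixed infected portion confirms the fault. Shorter fixation is not a proven cure.

**Remedy for early oocysts:** Dissect at 56–62 hours and stain whole, unfixed guts in detergent-free PBS. Titrate FITC-32F71, initially allowing 30 minutes at room temperature, then wash and image promptly within containment.

**Remedy for invading ookinetes:** Take blood-filled guts at 28–32 hours for complete, oriented 2 µm serial sections stained with Giemsa. Track parasites between sections and score each compartment separately.

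**Remedy for bloodmeal stages:** Stain air-dried homogenate after two minutes in ice-cold acetone, accepting the loss of positional information.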